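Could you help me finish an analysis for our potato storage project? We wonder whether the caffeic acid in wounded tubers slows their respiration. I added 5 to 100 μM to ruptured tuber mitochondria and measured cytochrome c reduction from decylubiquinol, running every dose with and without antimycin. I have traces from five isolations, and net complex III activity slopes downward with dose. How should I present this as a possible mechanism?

Your traces record electrons reaching cytochrome c by any route. Complex III supplies one, and a redox-active phenolic such as caffeic acid may supply another. The routes share substrates, so the chemical one may carry more once antimycin closes the enzyme. Your net value could then drop without inhibition, despite the matched blanks.

Before proposing a mechanism, find out which measurement changed.

1. Graph the initial total rate, the antimycin rate and their difference together, against dose and in absolute units. Make this your main figure.
2. Calculate changes from each isolation's vehicle, with confidence intervals across isolations.
3. A declining total over a constant background favors inhibition. A constant total over a growing background suggests nonspecific transfer, and you should describe it that way. Both may occur together, and an imprecise total cannot be called constant.
4. If background grows, mix caffeic acid with each substrate and with both, omitting mitochondria. Seeing nothing would not rule out a membrane-dependent bypass.
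5. Check with an oxygen electrode, since side chemistry can conceal inhibition as well as imitate it.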